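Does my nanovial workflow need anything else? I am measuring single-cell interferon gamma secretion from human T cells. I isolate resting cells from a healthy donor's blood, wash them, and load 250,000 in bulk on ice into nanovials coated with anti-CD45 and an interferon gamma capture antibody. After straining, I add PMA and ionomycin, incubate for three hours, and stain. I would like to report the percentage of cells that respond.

**Best answer:** Your workflow is fine as it stands.

Bulk loading causes trouble when cells arrive already secreting. Plasma cells, for example, release enough IgG even on ice to mark their neighbors' nanovials, so they are premixed with soluble anti-IgG that is rinsed out before warming. Your cells are resting, and they get their stimulus only after loading and straining. They release essentially no interferon gamma while crowded together, so a soluble blocking antibody would have nothing to intercept.

Go ahead in the ordinary way:

1. Wash and chill the cells, clearing dead cells and debris on a density gradient if your isolation has not already done so.
2. Add 250,000 cells in about 50 µL to 350,000 concentrated nanovials, and pipette throughout the pellet for 30 seconds on ice.
3. Top up with 1 mL of cold medium lacking biotin, and give the cells an undisturbed hour on ice to attach.
4. Remove unbound cells on a 20 µm strainer with two 1 mL rinses of cold buffer.
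5. Turn the strainer over, flush with 2 mL into a buffer-precoated tube, and pellet at 300 × g for five minutes at 4 °C.
6. Split the sample into warm medium with and without your stimulus, and incubate both at 37 °C for three hours.
7. Stain on ice for captured cytokine and viability. Gate on nanovials holding a live cell, set the threshold from the unstimulated sample, and report the percentage above it.

Keep your three hours. The half-hour window used for plasma cells suits cells that are already secreting very fast, whereas yours need time to begin making cytokine. If you later want to rank responders by output, run a time course to confirm that the brightest nanovials have not plateaued. As a routine check, empty nanovials from the stimulated tube should stay close to nanovials never exposed to cells.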